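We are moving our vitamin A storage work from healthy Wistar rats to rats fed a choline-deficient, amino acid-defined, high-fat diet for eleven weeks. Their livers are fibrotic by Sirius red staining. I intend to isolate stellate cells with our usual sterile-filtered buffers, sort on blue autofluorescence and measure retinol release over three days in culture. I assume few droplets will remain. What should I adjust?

Plan for bacteria inside the liver. In mice, this diet can give consistently contaminated preparations while chow preparations stay clean, probably because gut bacteria reach the organ. Sterile buffers cannot prevent that. Rats need their own check.

Run one diet rat, one chow rat and a buffer-only well through your usual procedure, and inspect daily. Growth confined to the diet culture implicates the tissue, so follow up with liver 16S qPCR. In that case, put penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) in every buffer from digestion through sorting, and keep antibiotics in the medium. These are working doses for mouse preparations, so check viability and treat controls identically.

Do not assume the droplets are gone, either. Fibrotic mice on this diet yield fragile, droplet-rich cells that appear to be stellate cells and also fluoresce green under 488 nm excitation. Look for them against your chow sample and sort them separately with a 100 µm nozzle at 25 psi. Check desmin, CD45 and a rat macrophage marker before attributing their retinol release to stellate cells.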